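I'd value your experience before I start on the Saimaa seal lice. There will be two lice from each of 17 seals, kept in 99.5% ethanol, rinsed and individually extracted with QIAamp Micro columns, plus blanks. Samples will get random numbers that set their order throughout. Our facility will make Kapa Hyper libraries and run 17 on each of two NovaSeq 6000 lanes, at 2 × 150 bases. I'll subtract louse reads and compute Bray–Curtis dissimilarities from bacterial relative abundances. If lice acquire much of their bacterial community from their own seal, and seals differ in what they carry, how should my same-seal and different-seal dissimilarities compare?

I start with what Bray–Curtis measures, which is how little two abundance profiles overlap. Two lice drawing bacteria from the same seal should share more taxa, in more similar proportions, than lice drawing from different seals. The question is whether processing could erase or imitate that pattern.

A single louse gives little bacterial DNA, so I consider reagent contamination. A shared background would make all the lice look more alike and narrow the gap. It would have to dominate the profiles to hide a substantial seal effect, however, and whole lice contain gut contents and resident bacteria. The blanks should identify the main contaminants. Random ordering also means that extraction batches, lane differences and low-level index hopping should not systematically favour same-seal pairs.

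I also wonder what remains after subtracting louse reads. There will be seal DNA from blood meals, and perhaps an abundant inherited symbiont. Seal reads cost depth but won't create bacterial similarity if abundances are calculated only from reads assigned to bacteria. A symbiont making up nearly every profile would compress the distances, but that would conflict with your premise that much of the community comes from the seal. With only 17 libraries per lane, I'd roughly expect tens of millions of read pairs or more per louse, so even a 1% bacterial share should describe the common taxa well.

I expect same-seal dissimilarities to be lower on average than different-seal dissimilarities, with some overlap because individual lice differ in age and feeding. You will have 17 same-seal pairs and 544 different-seal pairs. Since those distances share lice, I would test the gap by permuting seal labels across the 34 samples. Its size depends on how strongly the seals differ, but your plan should recover its direction.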